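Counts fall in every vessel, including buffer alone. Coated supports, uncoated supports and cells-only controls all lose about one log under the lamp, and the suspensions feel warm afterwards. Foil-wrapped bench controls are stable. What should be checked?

Check the liquid temperature first, since warm suspensions and equal losses everywhere point to lamp heating. Foil-wrapped bench controls escape both heat and light, so they cannot separate the two.

1. Measure a dummy vessel with a thermocouple throughout a full exposure. Many common test bacteria start dying around 45 to 50 °C, and environmental strains can suffer sooner. Aim for 25 to 30 °C using a fan, a water bath or more distance. For a halogen or xenon lamp, add a heat filter or a few centimetres of water in the beam.

2. Check the lamp for UV and violet output, which can kill without added sensitizer. A 400 nm long-pass filter removes UV. Cutting nearer 450 nm also removes violet, provided your coating absorbs at longer wavelengths.

3. Check the suspension. Carried-over broth contains photosensitizing riboflavin, so wash the cells twice in PBS.

The quickest test is to run cells alone in three vessels: exposed as usual, exposed but cooled, and held dark at the temperature reached under the lamp. Loss in the warm dark vessel implicates heat, while loss in the cooled one implicates light.

Aim for under about 0.3 log control loss, lowering the irradiance if necessary. Then retest the coating, which so far shows no extra kill and may need more loading or closer cell contact.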